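A rice leaf can come out of clearing solution beautifully transparent, with its fluorescent reporter gone. I read that some fluorescent proteins survive fixation and clearing while others of similar colour fade, possibly because fixative penetrates poorly. Positive cells then get counted as negative.

I also read about Toxoplasma cysts, where continuous mild detergent can pull a protein off the edge while the wall still stains. The protein appears to have relocated. The chemistry differs, but both preparations take something unintended, and whatever tolerates the treatment makes the specimen look trustworthy.

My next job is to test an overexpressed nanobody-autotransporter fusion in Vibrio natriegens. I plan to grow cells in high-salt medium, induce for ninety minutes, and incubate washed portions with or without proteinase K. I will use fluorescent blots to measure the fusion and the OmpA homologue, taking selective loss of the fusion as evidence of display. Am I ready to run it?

My OmpA band is like that cyst wall, and could persist while more vulnerable material vanishes. If the fusion loosens the envelope, the protease might reach molecules that never left the periplasm. The microscopists get false negatives, whereas I would get a false positive, because disappearance is my evidence. Their fixation and detergent adjustments won't help me either. I need a control as vulnerable as internal fusion.

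I can only suspect this in Vibrio. In E. coli, though, difficult fusions can leave roughly 90% of OmpA while SurA, a soluble periplasmic protein, drops by almost half, so half the fusion can go with hardly any on the surface. I will first find a protease-sensitive soluble periplasmic marker and measure it in the same induced cells. If it falls substantially, I will try weaker induction or 60 minutes on ice. I will claim display only if the fusion falls clearly further and unpermeabilised cells stain.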